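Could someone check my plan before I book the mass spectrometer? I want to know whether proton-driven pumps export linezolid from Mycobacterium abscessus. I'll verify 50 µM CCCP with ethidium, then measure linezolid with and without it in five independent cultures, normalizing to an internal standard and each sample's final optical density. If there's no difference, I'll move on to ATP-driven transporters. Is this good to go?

People will ask about CCCP slowing growth and leaving smaller pellets, but your normalization to final density covers that.

I'd look harder at your last step, where you eliminate a mechanism because of a control performed on some other substrate. One molecule's response doesn't establish that the test can detect export of the next. Your ethidium check could pass, your linezolid result could be convincingly flat, and you could still be walking away from the right pumps.

That combination does occur with your drug and organism, alongside genetic evidence for a transporter from a proton-driven family. No one has pinned down why, so even matching the two assays isn't a guaranteed cure.

Drop that decision rule and add knockdowns from both classes. Deplete for 18–24 hours, fix half the cells (one hour, 4% paraformaldehyde), and compare each half with its undepleted counterpart. Efflux should show up as extra linezolid in live cells only. Then complement with active and transport-inactive protein at similar levels, and check that only the active one brings linezolid back down.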